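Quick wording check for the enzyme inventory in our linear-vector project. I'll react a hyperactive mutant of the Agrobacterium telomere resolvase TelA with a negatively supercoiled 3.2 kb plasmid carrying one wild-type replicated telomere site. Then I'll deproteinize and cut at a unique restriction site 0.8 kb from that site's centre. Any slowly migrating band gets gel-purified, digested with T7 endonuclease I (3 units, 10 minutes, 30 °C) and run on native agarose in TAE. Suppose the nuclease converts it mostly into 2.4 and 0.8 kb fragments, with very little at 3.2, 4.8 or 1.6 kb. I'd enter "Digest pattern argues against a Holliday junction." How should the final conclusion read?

I should start with the arms. If TelA joins two plasmids through a Holliday junction at their telomere sites, restriction leaves an X with two 2.4 kb arms and two 0.8 kb arms. A single pair of opposed incisions gives either two 3.2 kb molecules or one each of 4.8 and 1.6 kb. The proposed entry rests on those products being scarce.

But that assumes the nuclease stops after one resolution event. Each product retains a nick near the former branch point, and T7 endonuclease I can cut opposite nicks. That would split 3.2 into 2.4 and 0.8, 4.8 into two 2.4s, and 1.6 into two 0.8s. Ten minutes at 30 °C sounds gentle, yet three units could be a substantial excess over the little DNA recovered from a gel band. A real junction could therefore give precisely this pattern, and one endpoint cannot show whether longer products came and went.

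Could something else give it? Ordinary telomere resolution yields hairpin-ended 2.4 and 0.8 kb fragments, but those should run well clear of the excised band. Deproteinization makes a protein bridge unlikely. A cruciform at the palindrome would be cut into these sizes, although it should mostly retract once restriction releases the supercoiling. Some other branched or partly paired species remains possible, and native agarose will not distinguish hairpin ends from open ones. So I can locate the sensitive structure, but cannot count its arms.

I would enter: "The slow species contains a T7 endonuclease I-sensitive structure at or near the telomere site. The pattern is compatible with a Holliday junction but does not establish one, since secondary cleavage of nicked products could release the individual arms." I am confident the digest cannot exclude a junction, though secondary cleavage remains unproven.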